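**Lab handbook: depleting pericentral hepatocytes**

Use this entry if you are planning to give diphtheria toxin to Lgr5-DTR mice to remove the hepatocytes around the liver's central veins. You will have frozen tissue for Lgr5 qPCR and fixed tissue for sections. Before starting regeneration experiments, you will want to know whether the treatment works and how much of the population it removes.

Judge depletion by counting the cells. In some epithelia, the transcript used to target a population can stay at control levels after that population is lost, because remaining cells express it too. Check for this in liver before rejecting any mouse on qPCR.

1. **Set up at least three toxin-treated and three PBS mice on the approved schedule.** Laboratories differ on how well Lgr5 mRNA follows ablation, so you need a comparison in your own animals.
2. **Harvest at one early time.** Try 24 hours after the last dose first, since repair can hide a loss.
3. **Take matched pieces from the same lobe.** Fix one overnight in 4% paraformaldehyde for paraffin embedding, and freeze its neighbor for RNA. This lets you compare the readouts within each mouse.
4. **Stain for glutamine synthetase after antigen retrieval.** This is the key step, because it identifies pericentral hepatocytes independently of Lgr5. Titrate the antibody on control liver.
5. **Count positive cells blind around similarly sized central veins cut in cross section.** Locate veins by anatomy, or you will overlook those that have lost all staining.
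6. **Calculate depletion for each mouse.** Use 1 − (positive cells per vein ÷ control mean). This gives the loss of the stained population, which need not include every Lgr5+ cell.
7. **Examine adjacent H&E sections.** Look for dead or missing cells, since a living cell can lose a marker. Increased Ki67 supports injury but is not specific to ablation.
8. **Run Lgr5 qPCR and compare it with the histology.** If the cells remain, go back over genotype, toxin, dosing and timing. If counts and mRNA both decline, keep qPCR as a supporting assay. If the cells are lost while mRNA holds, accept the depletion and use staining to assess later cohorts.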